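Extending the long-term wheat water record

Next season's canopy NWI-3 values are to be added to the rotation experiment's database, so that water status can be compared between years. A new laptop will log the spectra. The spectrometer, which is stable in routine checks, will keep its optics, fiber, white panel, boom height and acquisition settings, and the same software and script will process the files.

1. Review the equipment list for anything that determines reflectance. This matters because spectrometer configurations with different mirrors and gratings give offset NWI-3 in wheat, and a white panel can't be trusted to cancel that. A second instrument or a change of optics calls for simultaneous readings of shared plots before the data are combined.
2. Record the laptop as the only change. It stores the spectra, while the light is collected, measured and processed exactly as before. The measuring setup is therefore the same, and it needs no overlap session or conversion.
3. Collect white references, dark readings and canopy spectra on the normal schedule, since a consistent protocol keeps the years comparable.
4. Run the existing script to obtain (R970 − R880)/(R970 + R880) for each plot, so that every season's index is calculated alike.
5. Append the values to the database and compare years as usual, because data from one unchanged, stable instrument are already on one scale.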